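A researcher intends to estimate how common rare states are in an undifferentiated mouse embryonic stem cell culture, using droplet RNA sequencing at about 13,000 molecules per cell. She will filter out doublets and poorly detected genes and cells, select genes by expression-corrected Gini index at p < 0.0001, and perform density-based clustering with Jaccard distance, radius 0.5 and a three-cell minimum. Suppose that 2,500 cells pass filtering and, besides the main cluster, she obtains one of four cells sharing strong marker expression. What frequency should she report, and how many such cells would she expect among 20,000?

Gini-based selection is designed for single-cell data in which a few cells strongly express genes that are nearly silent elsewhere. Jaccard clustering then relies on those cells sharing several such genes, detected reliably enough to overlap. Embryonic stem cell cultures can meet these conditions, since rare states such as the two-cell-like state switch on a coordinated set of otherwise quiet genes. At 13,000 molecules per cell, strong markers should be detected consistently.

One concern is that gene selection and clustering depend on the whole sample, so the cluster might reflect which other cells were captured. For it to be spurious, however, four cells would have to share at least about half of their combined expressed selected genes with their cluster neighbours by chance. That is unlikely with strong shared markers and doublets removed. Changing the background cells could alter borderline genes, but would not remove this coexpression. The more real sensitivity is the three-cell minimum: at this frequency, roughly a quarter of samples of the same size would contain two or fewer such cells and yield no cluster. This affects rediscovery without discrediting the four observed.

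Converting the count into a frequency also assumes that these cells survive dissociation, capture and filtering about as well as the rest. Any bias would need to be severalfold to rival the counting uncertainty, and nothing suggests that in a readily dissociated culture. Cells with weak, transitional expression may remain in the main cluster, so the estimate applies to the strongly expressing state.

She should report 4/2,500, or 0.16% of cells passing filtering, about one in 625, with an exact 95% interval of approximately 0.04% to 0.41%. Among 20,000 comparably processed cells she should expect about 32, with the uncertainty in frequency putting that expectation between roughly 9 and 82.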